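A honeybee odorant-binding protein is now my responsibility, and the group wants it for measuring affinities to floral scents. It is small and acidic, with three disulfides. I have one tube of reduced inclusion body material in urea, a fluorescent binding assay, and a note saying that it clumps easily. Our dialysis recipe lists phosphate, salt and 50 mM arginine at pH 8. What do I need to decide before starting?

I need to decide whether any acid goes in after the arginine. The free base pushes 20 mM phosphate to roughly pH 10–10.5, which may itself discourage clumping, so tidying up the reading could cost me protein.

I'll make the pH 8 phosphate, dissolve the free base last, and split the buffer, returning only half to 8. A brief, cold pilot dialysis in each will show which recovers more total binding activity under identical assay conditions. The rest of the tube can wait, since this benefit is far from established across proteins.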